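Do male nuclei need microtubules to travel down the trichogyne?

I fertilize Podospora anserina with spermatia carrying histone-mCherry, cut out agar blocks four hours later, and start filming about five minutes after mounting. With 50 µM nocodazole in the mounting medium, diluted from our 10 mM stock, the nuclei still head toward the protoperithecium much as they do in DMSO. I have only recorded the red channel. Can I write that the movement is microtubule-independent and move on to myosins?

Not yet. That is a budding yeast dose. In freshly mounted Podospora, bundles can survive even 175 µM and could still carry nuclei. Expect to need about 350 µM for immediate depolymerization.

First replace your stock, which would give 3.5% DMSO at that dose. Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO. Using 10.5 µL per mL of final medium gives 350 µM and about 1.1% DMSO, which your controls should match. Dilute just before use and look for crystals.

Next, mount tubulin-GFP females in a roughly twofold series from 30 to 350 µM. Choose the lowest dose that clears bundles within your five minutes. Judge this in trichogynes, whose bundles are thicker than those of vegetative hyphae.

Then repeat the cross, filming both colors. Score the fraction of nuclei migrating, leading-edge speed and maximum length over whole movies, since untreated nuclei pause at septa. If they stop, test recovery after washout to check for toxicity.

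The evidence for this dose is thin and labs' results are mixed, so let your own titration decide.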